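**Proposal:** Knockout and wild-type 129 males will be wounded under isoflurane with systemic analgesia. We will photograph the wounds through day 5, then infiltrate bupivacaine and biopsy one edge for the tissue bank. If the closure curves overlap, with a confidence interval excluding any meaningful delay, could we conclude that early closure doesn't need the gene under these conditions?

**Review:** I paused over a drug given to both groups at the measured site, because anything that impairs controls can conceal a mutant's deficit. Bupivacaine injected before wounding can slow closure for days and make different genotypes look alike. Labs don't all agree, so a protocol using it that way should check against saline.

To mask anything, however, it must be present before the measurements are made. Yours goes in after the last photograph and cannot alter the curves.

Keep the two groups, compare areas under the curve with the mouse as the unit, and draw the conclusion as worded, for this strain and regimen.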